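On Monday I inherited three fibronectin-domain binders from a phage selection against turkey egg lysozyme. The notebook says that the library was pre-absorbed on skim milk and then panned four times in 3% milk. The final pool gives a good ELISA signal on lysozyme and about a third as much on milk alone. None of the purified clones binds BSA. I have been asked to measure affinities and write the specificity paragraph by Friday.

Milk contains α-lactalbumin, which has the same fold as lysozyme, and those milk-only wells are far from blank. My instinct is to say that pre-absorption removed anything that binds milk, but nobody measured that. The homologue might be masked in milk, or shaped differently once purified. A clone could have come through and still bind it as tightly as lysozyme, and BSA would never tell me.

So I will order purified bovine α-lactalbumin first and note whether it is calcium-depleted. I will immobilise it and lysozyme comparably, titrate each clone in twofold steps from about 0.08 to 10 µM, and go lower if the responses saturate. BSA and cytochrome c, my charge match, need only the top concentration. The unselected scaffold gets the same panel.

I will report Kd(α-lactalbumin)/Kd(lysozyme) using one fitting model. A value near one means no discrimination. If the homologue binds while the controls stay negative, I will suspect a shared epitope. There is little evidence on how often depletion fails, so my paragraph must wait for these curves.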